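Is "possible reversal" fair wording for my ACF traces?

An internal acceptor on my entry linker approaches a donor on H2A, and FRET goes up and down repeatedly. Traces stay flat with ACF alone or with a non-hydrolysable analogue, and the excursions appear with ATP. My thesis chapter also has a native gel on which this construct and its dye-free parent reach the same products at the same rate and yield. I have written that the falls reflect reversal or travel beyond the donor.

Your wording is fair. Such falls become suspect when an entry dye hinders sliding and makes DNA slip back, or when binding alone mimics them, as it can with about half the rise and equally frequent resets. Evidence on this is limited and inconsistent across labs, so every construct needs checking.

Yours slides like unlabelled material, and its excursions require ATP, which answers both concerns. Exclude blinking and bleaching, count events within one labelling class, and keep both explanations. Repeat the gel comparison if you change dyes.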